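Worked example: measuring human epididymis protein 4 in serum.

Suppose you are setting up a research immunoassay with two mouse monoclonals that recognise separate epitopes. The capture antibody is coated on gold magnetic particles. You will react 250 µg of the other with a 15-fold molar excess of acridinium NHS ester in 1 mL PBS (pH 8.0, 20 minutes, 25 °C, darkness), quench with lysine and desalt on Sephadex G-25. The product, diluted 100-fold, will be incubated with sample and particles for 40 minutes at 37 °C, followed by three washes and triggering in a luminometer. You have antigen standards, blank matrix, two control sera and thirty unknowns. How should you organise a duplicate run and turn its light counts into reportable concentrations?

The ester reacts with lysines, so it could modify a binding site. However, these conditions typically label only a few of an IgG's roughly 80 lysines, and any small loss of binding affects standards and unknowns alike, so calibration absorbs it.

Run duplicates of the blank, about seven standards prepared in blank matrix, both controls and all thirty unknowns, making 80 reactions with identical timing. Fit standard counts against concentration with a weighted four-parameter logistic curve, interpolate each replicate and average the pairs. Accept the run if both controls fall within their ranges. Repeat pairs with a CV above about 15%, dilute and reassay samples above the curve, and flag those below the quantification limit. Report dilution-corrected concentrations in pmol/L.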